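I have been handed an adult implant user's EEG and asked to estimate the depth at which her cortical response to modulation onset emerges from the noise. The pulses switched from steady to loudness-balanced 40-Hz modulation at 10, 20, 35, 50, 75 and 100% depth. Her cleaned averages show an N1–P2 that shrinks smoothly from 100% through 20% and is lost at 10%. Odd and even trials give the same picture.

My first thought is to fit a growth curve, so I should consider whether these data can support one. In implant users, that fit commonly fails because the change response appears only at full depth, although shallower modulation is still encoded. One real point and several noise values yield an inflated threshold or none at all. Faced with that, I would turn to the 40-Hz steady-state response and verify its neural origin from the phase delay.

She, however, has repeatable, graded responses at five depths, and the sixth brackets their disappearance. The sparseness that ruins the fit is absent, and the onset response is what I was asked about. I will go ahead with the curve.

I will measure N1–P2 in fixed windows, fit amplitude against depth, and find where the curve meets her noise criterion. Resampling trials will give me an interval, and I will check the crossing against the 10–20% bracket. I will label it a change-response threshold, since I have not measured what she can perceive.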